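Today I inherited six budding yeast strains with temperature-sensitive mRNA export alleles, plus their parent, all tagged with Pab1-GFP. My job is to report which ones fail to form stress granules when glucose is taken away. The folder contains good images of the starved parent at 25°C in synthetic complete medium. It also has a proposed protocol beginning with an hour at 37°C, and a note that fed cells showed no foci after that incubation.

That note tells me the heat doesn't make foci. I also need to know whether cells can still make them afterward, and an hour at 37°C can inhibit exactly that. Against the 25°C images I might call six false hits. Against a flattened, heated parent I might miss every real one. I'll plan around a 10-minute shift instead.

The basis for that timing is thin and comes from rich medium, whereas mine is synthetic. So my first job is to give the parent 0, 10, 20, 30 and 60 minutes at 37°C, followed by the complete assay. My readout will be induction, meaning percent with foci when starved minus percent when fed. I'll reject any hold that pulls it well below the unshifted figure.

For the real runs, I'll grow all seven strains to mid-log at 25°C and halve each culture. One half stays put. The other gets pelleted and resuspended in 37°C glucose medium for 10 minutes, so the bottles must be warmed beforehand. Both halves then get washed into plus-glucose and minus-glucose medium at their respective temperatures, which should keep the shifted proteins from recovering much. Ten minutes later I image. I need masked filenames, at least 100 cells per sample and three biological replicates.

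I'll fit induction against genotype, temperature and their interaction. I only believe an allele if warming costs it much more induction than it costs the parent.

If the parent's granules are sparse, I'll be tempted to starve longer, but I should trim or cool the hold. By 30 minutes granules may already be coming apart, and a sluggish mutant could have caught up.

Any strain that looks normal gets another try after an hour at 33°C. Beyond that, I could build a repressible version and give it roughly 2.5 hours of doxycycline. Without evidence that the protein or its function is lost, I'll report it as unresolved.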